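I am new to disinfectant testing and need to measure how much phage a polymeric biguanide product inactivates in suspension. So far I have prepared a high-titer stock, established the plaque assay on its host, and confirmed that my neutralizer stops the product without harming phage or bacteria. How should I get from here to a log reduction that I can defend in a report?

Most people would start with one exposure time and whichever plate is easiest to count. However, polymeric biguanide can make infectious phages cling together and share a plaque, so missing plaques need not mean dead phages. Your neutralizer test never exposed them to active product and leaves that possibility open.

1. Treat at least 10⁷ plaque-forming units per mL at several doses, including the label dose, with realistic soil and a water control. Do this three times independently.
2. Withdraw samples beforehand and after 2, 10, 20 and 30 minutes, diluting immediately 50-fold into neutralizer. Handle them identically.
3. Plate tenfold steps past the point where you expect plaques to vanish.
4. Most importantly, verify that counts track those steps and that titers never bounce back by more than the control's spread.

When both hold, present log₁₀(control ÷ treated) as lost plaque-forming units. When either repeatedly breaks down, state that suspected aggregation prevents quantification. Give the highest well-supported titer from your contact time onward as a lower bound on survivors.

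The evidence is narrow, and no dispersal treatment has been validated. Compare exposed and unexposed particles by electron microscopy before describing any loss as kill.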